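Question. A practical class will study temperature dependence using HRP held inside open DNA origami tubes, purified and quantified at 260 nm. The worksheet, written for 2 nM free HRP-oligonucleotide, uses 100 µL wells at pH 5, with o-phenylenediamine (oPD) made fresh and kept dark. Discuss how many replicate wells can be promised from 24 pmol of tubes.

Model answer. Background oxidation of oPD is a minor concern, because it is fresh and shielded from light. The weak point is that a recipe for a free catalyst is being applied to a packaged one. Packages may be empty, and their interiors may change the reaction rate. Here, simple division gives 120 wells, but this treats every tube as one free HRP. If tubes do less, the class gets faint colour or runs out.

Open tubes can give only a fifth of the free rate with oPD at pH 5, and less with TMB. That would mean 10 nM and just 24 wells. Findings differ between laboratories, however. Well-loaded closed cages can raise turnover roughly ninefold to tenfold with ABTS at pH 7.5, and the discrepancy is unexplained.

No number should therefore be promised yet. Titrate some tubes against free conjugate in the class buffer with oPD, and calculate r, the initial rate per mole of tubes over that per mole of conjugate. Each well needs 0.2/r pmol, so divide the remaining stock by that amount.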